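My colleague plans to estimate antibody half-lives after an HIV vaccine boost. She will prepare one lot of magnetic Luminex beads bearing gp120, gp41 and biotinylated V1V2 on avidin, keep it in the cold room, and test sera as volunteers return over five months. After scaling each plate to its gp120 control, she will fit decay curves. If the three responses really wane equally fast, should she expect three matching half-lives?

Split the lot on coupling day and freeze most of it in single-use portions at −80°C. As planned, the half-lives could disagree even with identical waning. Over weeks at 4°C, bead signals can climb or sink depending on the antigen, and biotinylated ones can be particularly erratic. Upward drift lengthens an apparent half-life, downward drift shortens it, and scaling to gp120 cannot correct both.

Block and suspend the beads in pH 7.4 PBS containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. They tolerate one freeze and thaw in this, though she needs to confirm that freezing reduces drift. She should leave some of each antigen at 4°C and assay both stocks side by side, with a triplicate titration of newly thawed control serum, at 24 hours and at four to six weeks. An early gap beyond replicate variation points to freezing damage. Freshly coupled beads on the second plate reveal which stock, if either, has shifted.

If the frozen stock holds better, she should use it for every visit, follow each antigen's control, and fit the half-lives to those readings.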